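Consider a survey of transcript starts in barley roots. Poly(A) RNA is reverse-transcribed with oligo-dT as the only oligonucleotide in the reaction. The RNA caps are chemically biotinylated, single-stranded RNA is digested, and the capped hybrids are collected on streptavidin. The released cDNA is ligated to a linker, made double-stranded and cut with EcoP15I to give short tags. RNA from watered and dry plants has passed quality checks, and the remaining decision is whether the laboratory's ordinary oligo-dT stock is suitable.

The ordinary stock is suitable. Oligo-dT benefits from 5′ biotin-TEG in tag libraries made by template switching, where the modification appears to suppress byproducts containing the primer's sequence. These may form when reverse transcriptase reaches the primer's free 5′ end and jumps to the switching oligo. Here, the reaction contains no switching oligo, and the linker is attached later by ligation, so that route is absent. Proceed with unmodified primer and standard cap selection. A biotinylated primer would actually defeat this selection, because cDNAs would bind streptavidin whether or not they had reached the cap.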